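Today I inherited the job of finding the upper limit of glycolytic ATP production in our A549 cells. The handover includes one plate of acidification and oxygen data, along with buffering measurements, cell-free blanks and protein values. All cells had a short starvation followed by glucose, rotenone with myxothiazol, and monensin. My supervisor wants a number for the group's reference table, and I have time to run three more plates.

I could simply turn all the final acid into ATP, but that assumes the same cells would read zero without sugar. Under these drugs they may instead read around a sixth of the glucose rate. Blanks will miss this because they lack cells, and the CO₂ correction is already zero. The evidence for that fraction is narrow, so I cannot just borrow it.

My new plates therefore need cells on glutamine alone and on pyruvate alone, handled exactly like their glucose neighbors. Baseline readings will not do, since the signal may only emerge after injection.

I will take each blank-corrected rate after monensin, divide by the appropriate buffering power, equate protons with ATP, and express it per µg protein. The table gets the glucose figure G, the apparent sugar-free capacities B, and B/G. I will add G − B from each independent run, marked as a sensitivity estimate.

Before anyone adopts the lower figure, I should compare lactate with acid over one interval in the glucose and glutamine wells. I would favor subtraction only if the glucose wells release about B more acid than lactate.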